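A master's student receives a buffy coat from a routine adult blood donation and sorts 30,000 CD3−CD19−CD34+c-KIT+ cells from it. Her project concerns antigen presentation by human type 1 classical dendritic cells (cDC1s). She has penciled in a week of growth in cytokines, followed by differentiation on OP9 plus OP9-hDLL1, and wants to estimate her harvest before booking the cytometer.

**What threatens her harvest?**
Without mobilization, adult blood progenitors may not multiply feeder-free, and mouse stroma alone can support them badly.

**What should she change?**
She should put freshly sorted cells straight onto irradiated feeders, using 1,000 progenitors, 2,250 human bone marrow mesenchymal stromal cells and 750 OP9-hDLL1 per well. She then feeds with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF for two to three weeks.

**What can she expect?**
She might obtain three million total cells, roughly tenfold more than on OP9/OP9-hDLL1, and richer in cDC1-like cells. Findings differ between labs, so she should test both layers.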